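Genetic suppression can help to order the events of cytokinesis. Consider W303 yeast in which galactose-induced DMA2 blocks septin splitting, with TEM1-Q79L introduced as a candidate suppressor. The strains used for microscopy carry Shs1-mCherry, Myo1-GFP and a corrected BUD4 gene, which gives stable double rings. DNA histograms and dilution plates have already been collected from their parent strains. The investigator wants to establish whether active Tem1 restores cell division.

These data cannot be pooled, because correcting BUD4 can change suppression. Active Tem1 restores septin clearance and proliferation with either allele, but cytometry shows restored division only with W303's native truncation. Mixing backgrounds therefore overstates rescue in the filmed cells, while using only corrected strains understates it.

Build control, defect, suppressor and combined strains with each allele, keeping the actual truncation rather than a deletion. Within each background, confirm the defect, then score septin clearance, myosin constriction, return of the 1C peak after G1 release, and growth separately. Report which steps recover with which allele.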